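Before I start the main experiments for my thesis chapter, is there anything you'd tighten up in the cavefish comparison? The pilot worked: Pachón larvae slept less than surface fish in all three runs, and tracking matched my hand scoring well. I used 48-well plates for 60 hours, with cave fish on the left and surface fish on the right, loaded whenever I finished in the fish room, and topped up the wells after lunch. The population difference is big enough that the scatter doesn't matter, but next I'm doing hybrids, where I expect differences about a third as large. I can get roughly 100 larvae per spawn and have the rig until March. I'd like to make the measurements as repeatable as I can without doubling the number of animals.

I'd first randomize groups across wells, since population is currently confounded with plate side, and a small lighting or temperature gradient could rival your hybrid effect. Include both parental populations on every plate.

Next, load at a fixed age and time, and start scoring at lights-on the next morning. Top-ups disturb sleep, so humidify the chamber to reduce evaporation, add temperature-matched distilled water at a fixed time, and exclude the following hour.

An effect a third as large needs about nine times as many larvae for equal power, so check your pilot variance now. Spread your animals over four or more independent spawns, with spawn as a block in the analysis. If power still falls short, drop secondary comparisons and commit to one outcome, such as total sleep per 24 hours.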